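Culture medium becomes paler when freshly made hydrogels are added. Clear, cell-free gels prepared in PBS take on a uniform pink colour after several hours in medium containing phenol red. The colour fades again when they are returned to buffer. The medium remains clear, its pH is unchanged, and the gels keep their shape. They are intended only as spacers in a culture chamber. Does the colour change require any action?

No action is needed. Phenol red is a small, water-soluble dye that diffuses into the gels, turning them pink and leaving the medium paler. It diffuses out again in fresh buffer. Uniform, reversible colour with clear medium, steady pH and unchanged gel shape is just what this exchange should produce.

The PBS inside the gels also exchanges with the medium and slightly dilutes its nutrients. If the spacers make up more than roughly a tenth of the total volume, soak them overnight in about ten volumes of sterile medium before use, which also prevents the paling. Should the colour interfere with imaging, use medium without phenol red for both soaking and culture. Otherwise, use them as they are.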